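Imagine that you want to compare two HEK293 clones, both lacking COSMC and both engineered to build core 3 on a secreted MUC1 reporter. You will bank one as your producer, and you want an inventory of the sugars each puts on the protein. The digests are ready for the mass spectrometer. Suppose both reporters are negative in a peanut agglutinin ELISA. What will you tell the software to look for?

Include core 1, because the software cannot find what you leave out. Such cells give minor MUC1 glycopeptides assigned as core 1, and that ELISA doesn't seem to see them. Different labs get different answers, so test both clones. If your producer must make none, knocking out C1GALT1 is workable, with mass spectrometry to confirm the product. For today's digests, allow variable Hex1HexNAc1, 365.1322 daltons, on serine and threonine, along with Tn and your core 3 forms. Then record core 1 wherever electron-transfer fragmentation puts that disaccharide on a single residue.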